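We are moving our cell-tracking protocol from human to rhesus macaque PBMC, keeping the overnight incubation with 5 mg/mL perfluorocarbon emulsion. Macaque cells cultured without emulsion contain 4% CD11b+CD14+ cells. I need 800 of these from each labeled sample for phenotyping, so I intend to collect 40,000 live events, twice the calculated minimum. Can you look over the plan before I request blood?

Your estimate could leave you with only 100–200 monocytes. In human PBMC, this labeling can reduce the measured fraction to about 6–12% of the unlabeled value, despite good viability and low-attachment plastic. That estimate rests on little evidence, and macaque cells need their own pilot.

For the first run, use live events = target / (baseline × 0.05). That gives 800 / (0.04 × 0.05), or 400,000. Divide by viability and by the fraction retained through staining and gating to find how many cells to stain, and stop acquisition at 800 monocytes.

Culture and harvest labeled and unlabeled cells identically from several animals, including any shipping delay. Then replace 0.05 with a number slightly under the lowest labeled-to-unlabeled ratio.

Check absolute monocyte yields too. Stain a cold EDTA rinse of the emptied flasks for stuck cells, and use macaque-reactive CD64 and HLA-DR antibodies to find monocytes with dim CD14. If cells really are missing, those you phenotype may be unrepresentative, however many you collect.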